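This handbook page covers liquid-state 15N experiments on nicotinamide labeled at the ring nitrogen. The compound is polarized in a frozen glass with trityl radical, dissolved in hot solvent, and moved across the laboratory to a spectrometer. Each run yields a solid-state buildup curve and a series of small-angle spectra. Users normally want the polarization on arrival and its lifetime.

1. Make the solvent from ordinary water, 40 mM Tris, 0.2 g/L EDTA and about 0.15 M NaOH, adjusted to pH 13. Neutral buffer allows almost complete relaxation at low field, despite the ring pKa of 3.35. The lifetime is still improving beyond pH 9.
2. Leave out D2O. It cannot rescue neutral samples, and it can worsen T1 and polarization in alkaline ones.
3. Store the concentrate without base, which gradually converts nicotinamide to nicotinate.
4. Confirm pH 12–13 after a practice dissolution, because the sample's final pH governs survival. At this pH, transfer requires no magnet or protective additive.
5. Acquire near 300 ppm without neutralizing. Remove pulse losses with 1/T1 = 1/T1obs + ln(cos α)/TR, where T1obs is the fitted decay time, α the flip angle and TR the repetition time.
6. Include nicotinate, about 1.8 ppm upfield, in the thermal reference integral. Hydrolysis continues during averaging, so omitting it inflates the calculated polarization.
7. Check signal survival at several pH values locally. The evidence is limited, and results differ between laboratories.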